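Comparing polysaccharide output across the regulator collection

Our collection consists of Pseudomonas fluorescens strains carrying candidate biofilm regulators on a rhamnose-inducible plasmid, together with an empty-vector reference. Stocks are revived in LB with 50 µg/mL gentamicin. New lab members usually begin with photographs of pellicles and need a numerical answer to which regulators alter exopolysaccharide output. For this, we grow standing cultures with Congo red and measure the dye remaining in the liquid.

1. Prepare all assay and control media without gentamicin. It can precipitate Congo red, which then reads as binding. An antibiotic-matched blank is inadequate because soluble dye is depleted and cells may influence the loss.
2. Pellet selective overnights and resuspend them in plain LB to reduce carryover.
3. Inoculate LB containing rhamnose and 40 µg/mL dye at OD600 0.05, so that strains start equally. Include dye-free cultures for background (B) and uninoculated dye medium for total dye (C).
4. Incubate together unshaken, break the pellicles, and centrifuge for five minutes at 14,000 × g to remove bound dye. Read supernatant A490 (S) against LB.
5. Report percent bound as 100 × [1 − (S − B)/C]. Normalize to biomass when growth varies.
6. Count endpoint colonies with and without selection, because plasmid loss weakens apparent effects. Shorten the incubation if loss is heavy or uneven.
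7. Test each additive in cell-free dye medium for red sediment or lost absorbance. Our rule rests on a qualitative observation about gentamicin in liquid LB, so other antibiotics need their own test.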